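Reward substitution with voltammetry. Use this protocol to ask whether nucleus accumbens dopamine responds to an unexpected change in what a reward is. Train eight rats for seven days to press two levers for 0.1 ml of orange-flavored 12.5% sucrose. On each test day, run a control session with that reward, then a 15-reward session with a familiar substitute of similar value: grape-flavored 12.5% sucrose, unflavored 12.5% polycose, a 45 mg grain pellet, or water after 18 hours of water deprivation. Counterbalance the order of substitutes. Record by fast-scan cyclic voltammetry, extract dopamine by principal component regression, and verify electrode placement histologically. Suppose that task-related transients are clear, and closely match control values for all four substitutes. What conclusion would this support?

Before we interpret an unchanged signal, we need the rats to have noticed the swap. If we had only exchanged orange for grape in the same sucrose, we might wonder. But rats distinguish polycose from sucrose by taste, water lacks the sweetness altogether, and a grain pellet has to be picked up and chewed. For poor discrimination to explain our result, they would have to confuse all four with orange syrup, which is not credible. Familiarity with the substitutes removes novelty, while seven days of training and the preceding control session still give them reason to expect orange sucrose from these levers.

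Next, could the surprise wear off and disappear into the average? A response confined to the first reward would be diluted fifteenfold, so we should look at the earliest trials separately. Still, fifteen rewards is a short exposure against a week of training, and a substantial response lasting several trials should leave some trace across four different swaps. This limits what we can say about a tiny or single-trial effect without undoing the comparison.

Finally, could satiety or electrode decline in the second session conceal an increase? It would have to cancel that increase closely for liquids, pellets and water, under different motivational states. That would be quite a coincidence, and the clear transients show that we are still measuring dopamine well.

So we can take the result largely as it stands. At these accumbens sites and in this task, phasic dopamine is not appreciably altered by an unexpected change in reward identity when value is similar. That fits a signal tracking value more than sensory identity, although it does not establish that dopamine in other regions or tasks behaves the same way.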